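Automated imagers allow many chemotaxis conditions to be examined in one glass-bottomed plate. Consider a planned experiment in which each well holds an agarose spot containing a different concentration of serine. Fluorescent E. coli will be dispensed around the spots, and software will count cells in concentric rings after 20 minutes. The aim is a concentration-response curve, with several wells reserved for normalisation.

The usual choice for those wells is a non-swimming mutant, but it may not supply the even distribution that normalisation assumes. In shallow slide chambers, E. coli ∆fliC is absent next to an agarose plug at 20 minutes. The effect is unproven in deeper wells, but a similar gap would inflate the inner-ring ratios and could suggest attraction even without serine.

Begin instead with wild-type cells around buffer-only spots. Load all wells equally and calculate, for each ring, enrichment = density at the serine spot / density at the buffer spot. Add wells containing a swimming ∆tsr mutant of the same background at serine spots to test dependence on serine sensing.

Before automating, examine ∆fliC and its parent in separate buffer-spot wells, directly after dispensing and 20 minutes later. Focus through the whole liquid depth, since autofocus can miss both cells and the true gel margin. Measure any unoccupied ring and omit it from fluorescence ratios. It should not be classed as repulsion. Construct the final curve from the ratios between swimming populations.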